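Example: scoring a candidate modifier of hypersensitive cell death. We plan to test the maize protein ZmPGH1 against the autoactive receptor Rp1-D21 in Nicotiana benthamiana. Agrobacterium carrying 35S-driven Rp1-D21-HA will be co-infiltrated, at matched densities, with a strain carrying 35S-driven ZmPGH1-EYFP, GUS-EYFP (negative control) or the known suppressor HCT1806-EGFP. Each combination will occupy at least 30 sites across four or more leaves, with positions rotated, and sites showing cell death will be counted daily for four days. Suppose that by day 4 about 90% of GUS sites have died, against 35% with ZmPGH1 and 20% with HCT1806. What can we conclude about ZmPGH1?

The alternative I'd weigh is that ZmPGH1 reduces the amount of Rp1-D21 made, since cell death depends on receptor dose. Adding a second strain can compete for transformation and expression capacity. However, your GUS-EYFP control carries the same bacterial load, promoter and tag, and still permits death at 90% of sites. General competition is therefore unlikely to explain a fall to 35%, and rotating positions deals with differences within leaves.

A specific effect of ZmPGH1 on receptor accumulation remains possible, but nothing here points to it, and it would concern how the reduction in death comes about. An anti-HA blot from tissue sampled before collapse would address it, and you would want that before claiming an effect on signalling itself.

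You can conclude that ZmPGH1 substantially suppresses Rp1-D21-triggered cell death in this transient assay, cutting its incidence by about 60% at day 4, with HCT1806 confirming that the assay detects suppression. The effect is partial and could include delayed death. It makes ZmPGH1 a good candidate negative modifier, while direct action on the receptor and a native role in maize remain to be tested.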